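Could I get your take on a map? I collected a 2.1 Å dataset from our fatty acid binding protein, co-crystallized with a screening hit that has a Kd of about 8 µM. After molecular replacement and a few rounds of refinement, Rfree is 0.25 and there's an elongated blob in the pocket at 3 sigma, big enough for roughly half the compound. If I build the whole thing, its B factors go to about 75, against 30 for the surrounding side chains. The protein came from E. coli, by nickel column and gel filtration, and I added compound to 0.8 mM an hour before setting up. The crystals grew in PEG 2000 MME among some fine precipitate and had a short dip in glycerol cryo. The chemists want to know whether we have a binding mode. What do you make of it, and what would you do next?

I'd tell the chemists there is no binding mode yet. My first suspect is fatty acid carried over from E. coli, which survives your purification and gives just this sort of elongated blob. Next is partial occupancy, from poor solubility or loss into the cryo, and then a bound compound with one disordered end. The B factors fit all three.

Remove the ligand, refine, and calculate an omit map, then compare palmitate against your compound with occupancy refined. A curved tube ending at the conserved arginine and tyrosine favours fatty acid, although an acidic hit could bind there too. The best control is a dataset from the same prep without compound. If the blob persists, it isn't evidence for your hit.

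For the next crystals, I would make three changes:

- Delipidate with Lipidex 1000 at 37 °C, checking by native mass spectrometry if available.
- Incubate dilute protein overnight with 200 µM compound, then concentrate, top up towards 1 to 2 mM as solubility allows, and spin.
- Put the same compound concentration in the cryo.

If half the compound then appears with recognizable features, report that part and flag the rest as disordered. If the density stays ambiguous, confirm pocket binding by ANS displacement and try a more soluble analogue.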